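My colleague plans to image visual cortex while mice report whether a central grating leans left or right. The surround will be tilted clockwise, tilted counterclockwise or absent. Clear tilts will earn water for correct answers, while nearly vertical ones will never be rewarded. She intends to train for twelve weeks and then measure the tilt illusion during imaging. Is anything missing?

The illusion needs measuring from first exposure. Withholding rewards on ambiguous trials substantially shrinks the measured bias in simulated learners with context-specific criteria. Monkeys can also lose measured bias, probably by shifting criteria, so she should watch for a loss in mice. She should plot each surround's bias against interleaved no-surround trials, adjusting for stimulus settings.

If it stays level with narrow error bars, her plan stands.

If it sinks, she should try rewards that follow the estimated bias, which protect a constant illusion in simulation. She would jointly fit cumulative normal curves centered at P + D, with separate noise and lapses. D is a shared decision bias, and P is each surround's perceptual bias, zero without a surround. Starting from moderately wide, informative priors, she would update every trial once all combinations have appeared, rewarding "right" above P's posterior mean alone and "left" below.

This cannot uncover an already masked bias. She should therefore compare schedules on fresh, matched, counterbalanced surrounds for about 30 sessions, and adopt the new one if it alone keeps the illusion.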